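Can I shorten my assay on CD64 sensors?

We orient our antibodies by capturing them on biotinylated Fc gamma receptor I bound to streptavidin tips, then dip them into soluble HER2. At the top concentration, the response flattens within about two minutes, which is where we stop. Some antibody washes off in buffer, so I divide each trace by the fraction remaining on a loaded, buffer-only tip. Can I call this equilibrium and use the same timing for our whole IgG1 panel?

Run it longer first. Your division assumes that occupied and unoccupied antibodies leave the receptor at the same speed. For some antibodies, engaging antigen accelerates departure. The signal then climbs, levels out, and sinks, and you may be stopping at the crest. Switching to subtraction would not help, since the reference never contains complexes.

Give equally loaded tips five to ten minutes in your strongest HER2 solution, a nonbinding protein, or buffer, extending the time if needed to get well past the flat region. Include HER2 against an antibody of another specificity. Now look at the data before any correction. Does only the HER2-specific combination fall more steeply than buffer? That points to antigen-driven release, even if its trace remains on top.

In that case, measure affinity with the antibody amine-coupled. Brief, dilute exposures lessen the distortion but may never equilibrate.

Very few antibodies have been examined this way on Fc receptors, and the mechanism is unsettled. Sharing an IgG1 backbone guarantees nothing, so repeat the check across your panel.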